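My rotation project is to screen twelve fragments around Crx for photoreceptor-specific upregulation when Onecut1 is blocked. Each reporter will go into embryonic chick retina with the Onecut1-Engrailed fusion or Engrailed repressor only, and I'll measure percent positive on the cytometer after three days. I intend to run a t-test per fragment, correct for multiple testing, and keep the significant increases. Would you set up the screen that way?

I'd change what counts as a hit. Expect the fusion to push up various reporters roughly two to four times, even the unrelated bipolar Chx10 enhancer. Such increases can survive multiple-testing correction, and a no-enhancer control won't expose them because it remains off. Give each batch Chx10 and two enhancers from other non-photoreceptor cell types, all measurably active in your vector, under both effectors. Calculate fusion over repressor-only mean percentages for everything. When a fragment gains no more than those references do, keep it off your specific list, however small its p-value.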